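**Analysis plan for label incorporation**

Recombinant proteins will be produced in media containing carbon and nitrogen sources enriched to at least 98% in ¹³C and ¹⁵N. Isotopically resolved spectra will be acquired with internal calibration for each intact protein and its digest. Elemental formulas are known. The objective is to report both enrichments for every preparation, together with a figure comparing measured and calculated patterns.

Enrichment this close to 100% lies far from the conditions that natural-abundance simulators were built for. Changing only the abundances in MATLAB's isotopicdist may introduce errors beyond 5 ppm for peptides and 15 ppm for proteins, outweighing measurement error. We will therefore generate centroids directly with js-emass.

Because support for those magnitudes is limited, validation will precede fitting. Simulated complete labeling must agree, well within 1 ppm, with the unlabeled monoisotopic mass increased by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Mean masses at working enrichment must equal the abundance-weighted atomic sum.

Both enrichments will be varied on a grid refined to 0.1 percentage point. We will minimize intensity RMSE between patterns scaled to maxima of 100, scoring unmatched simulated peaks against zero. The matching tolerance will be 1 ppm, since wider limits allow carbon and nitrogen to compensate for each other.

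Large, intense peptides will be preferred. Acceptance requires a compact interior minimum below about 10. Overly broad envelopes will be reported as ranges.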